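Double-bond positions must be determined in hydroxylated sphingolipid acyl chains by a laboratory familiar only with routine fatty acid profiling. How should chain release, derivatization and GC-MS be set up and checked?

Use dimethyl disulfide (DMDS) adducts of the methyl esters, silylating last. Release the chains in 1 M methanolic HCl at 80 °C for 16 hours, because routine alkaline transesterification leaves amides intact. Extract with hexane and reserve half.

Treat the remainder in 50 µL hexane with 100 µL DMDS and 20 µL iodine in ether (60 mg/mL) overnight at 40 °C. Wash with thiosulfate, dry, and silylate both halves with BSTFA (60 °C, 30 minutes).

Inject splitless on a nonpolar column, programming to 320 °C with a long hold. The reserved half establishes hydroxyl position, while paired adduct fragments locate the double bond.

Check release with a hydroxylated cerebroside standard and addition with methyl nervonate (m/z 173 and 301), alongside a blank. For polyunsaturated chains, use picolinyl esters.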